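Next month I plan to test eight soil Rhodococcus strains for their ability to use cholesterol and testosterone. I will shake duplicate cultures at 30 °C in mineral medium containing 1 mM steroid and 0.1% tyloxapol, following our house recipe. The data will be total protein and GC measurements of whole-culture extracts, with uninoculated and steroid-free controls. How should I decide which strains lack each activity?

Retest every negative pair without tyloxapol, once with no carrier and once with methyl-β-cyclodextrin, starting near 1%. Match the controls each time. Among aerobic actinobacteria, some strains require cyclodextrin, some require tyloxapol, and others accept either or need neither, so your house recipe can hide a degrader. The cause of these preferences is unresolved, and what suits a strain on cholesterol may fail on testosterone.

For pairs that remain negative, run all three versions again with another organic substrate, scoring any controlled removal as metabolism only. Report the rest as not detected, listing the conditions.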